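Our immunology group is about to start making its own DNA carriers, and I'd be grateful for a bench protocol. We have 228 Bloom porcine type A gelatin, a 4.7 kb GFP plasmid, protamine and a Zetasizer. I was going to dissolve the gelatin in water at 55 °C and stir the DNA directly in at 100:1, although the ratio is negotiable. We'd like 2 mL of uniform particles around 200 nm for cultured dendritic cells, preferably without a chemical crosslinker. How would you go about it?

The most important change is to let the gelatin cool before it touches the DNA. With your materials at 100:1 in water, a 55 °C mix yields particles upwards of twice the size of a 37 °C or room-temperature mix, and their uniformity is much poorer.

I would also move to 30:1, which suits your size target. Whether hot mixing does the same harm at that ratio is unsettled, but cooling takes only a little time, so keep it in.

1. Dissolve gelatin in purified water at 3 mg/mL and 55 °C.
2. Transfer 1 mL to a 37 °C bath and wait for the liquid to reach that temperature.
3. Prepare 1 mL of plasmid at 100 µg/mL in water, and warm it to 37 °C alongside.
4. Combine the two and vortex at maximum speed for 1 minute. You now have 30:1 at about pH 6.2. Don't compromise on 50:1, which is nearly neutral in charge and aggregates.
5. Equilibrate a sample at 25 °C and read size and polydispersity on the Zetasizer. Expect a diameter just below 200 nm.
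6. Stabilize the assembled particles with 30 minutes at 55 °C followed by rapid cooling and 5 minutes at 0 °C, for four cycles in all. Heat helps at this stage, and no crosslinker is needed.
7. Coat the cycled particles with protamine.

The cycles are worth the afternoon they take. Coated particles that have been through them keep their size for three weeks in cold water, whereas uncycled ones begin growing within days. Transfection of cultured dendritic cells is about the same either way.

Make your 2 mL at 30:1 and 37 °C, cycle and coat it, and store it in water at 4 °C for use within three weeks.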